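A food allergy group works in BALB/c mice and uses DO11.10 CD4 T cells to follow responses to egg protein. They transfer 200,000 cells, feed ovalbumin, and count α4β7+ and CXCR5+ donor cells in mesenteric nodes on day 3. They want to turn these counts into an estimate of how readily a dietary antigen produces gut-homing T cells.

The fraction of donor cells expressing α4β7 can depend on how many were transferred. With OT-II cells and intraperitoneal ovalbumin plus poly(I:C), 50,000–200,000 cells give a higher day 3 nodal fraction than 5,000, despite the expected competition for priming. The effect is gone by day 5, and CXCR5+ frequency and relative egress show no detectable change. Whether DO11.10 cells and feeding behave likewise needs testing.

Each reading, f = 100 × positive donor cells / all donor cells, reflects antigen, time and transfer size. Holding the first two fixed isolates the third:

D(day) = f(high dose, day) − f(5,000, day).

Therefore, feed recipients of 5,000, 50,000 and 200,000 cells identically, and estimate D with confidence intervals on days 3 and 5. Use nodes, since early low-dose blood is too sparse.

Nodes contain only cells that have not left, so also compare, by subset, E = donor cells per gram of blood / nodal donor cells. Similar E argues against altered exit, subject to survival and tissue entry.

Take the estimate from the smallest countable transfer, and report D beside it.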